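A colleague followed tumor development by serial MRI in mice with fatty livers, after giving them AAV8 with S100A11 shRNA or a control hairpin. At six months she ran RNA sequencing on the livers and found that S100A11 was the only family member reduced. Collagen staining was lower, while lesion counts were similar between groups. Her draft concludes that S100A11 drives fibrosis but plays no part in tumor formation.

Her conclusion is premature, because sequencing cannot reveal the S100A10 protein loss that may accompany prolonged S100A11 knockdown. That loss could reduce collagen while promoting tumors, canceling real protection. It may not occur in every model, so she should blot both proteins in treated and control livers with paralog-specific antibodies. If S100A10 is down, she needs an S100A10-only knockdown group, which will also show which way steatosis moves, a point on which labs disagree. Until S100A10 proves intact or is restored, her draft should describe treatment effects and leave tumor formation open.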